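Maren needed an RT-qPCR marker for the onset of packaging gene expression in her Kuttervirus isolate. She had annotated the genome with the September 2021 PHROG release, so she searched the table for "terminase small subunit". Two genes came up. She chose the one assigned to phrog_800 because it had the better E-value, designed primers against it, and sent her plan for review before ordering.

Hold the order, because these primers probably target a nucleotide metabolism gene. The E-value measures how well a protein fits a family and cannot tell you whether that family was named correctly. A phage normally has one small terminase, so finding two calls for a check.

First, locate the large subunit and favor the candidate beside it. Next, search both proteins' profiles against pdb70, considering hits with probability above 80% and E-value below 1e-3 that cover most of the protein. Then read each gene's neighbors.

In Kuttervirus, phrog_800 lies far from the terminase pair, sits with genes such as thymidylate synthase, and matches deoxynucleoside kinase structures. If Maren's isolate agrees, she should rename it "putative deoxynucleoside kinase", recording the old label, release and evidence. The activity is inferred from computation and still needs an assay.

Such an enzyme would supply DNA precursors before and during replication, so its transcript could make packaging gene expression appear to start too early. She should redesign the primers against the small subunit adjoining the large one.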